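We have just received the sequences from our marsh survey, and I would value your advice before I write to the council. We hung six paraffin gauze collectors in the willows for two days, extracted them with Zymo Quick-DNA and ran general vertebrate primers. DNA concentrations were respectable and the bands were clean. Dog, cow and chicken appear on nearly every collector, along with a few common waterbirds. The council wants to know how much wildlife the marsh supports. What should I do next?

A report written now would call the marsh species-poor when your workflow may be responsible. Weak workflows readily find domestic animals, and plentiful DNA says little about richness.

Above all, repeat the sampling with ungreased sterile cotton gauze extracted by DNeasy Blood & Tissue. Despite being less sticky, it may return about twice the taxa, though most of that benefit disappears with Zymo. Don't try adhesive plate seals, which cause persistent spurious bands.

Set out about eighteen 7.5 cm squares on decontaminated steel rings, catching both fallout and breeze, for two days. Hold them at −20°C, then lyse them uncut for sixty minutes without bead beating. Perform two 50 µL elutions, incubating five minutes before spinning the first. Add a mammal assay with a human blocker to your existing one, work from 40 cycles, and merge triplicate reactions.

Report wildlife per collector with an accumulation curve, describing missing species as undetected. The twofold figure is tentative and may partly reflect area and mounting, so include matching paraffin squares if you want to check it.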